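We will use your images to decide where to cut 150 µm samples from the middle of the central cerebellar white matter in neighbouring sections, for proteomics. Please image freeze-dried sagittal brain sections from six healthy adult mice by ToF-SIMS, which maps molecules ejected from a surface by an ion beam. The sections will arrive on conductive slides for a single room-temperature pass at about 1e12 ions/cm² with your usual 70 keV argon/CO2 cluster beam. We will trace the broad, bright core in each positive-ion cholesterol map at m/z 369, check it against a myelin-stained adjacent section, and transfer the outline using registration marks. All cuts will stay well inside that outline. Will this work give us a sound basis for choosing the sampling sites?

Cholesterol is abundant in myelin, and m/z 369 is its usual water-loss ion, so cerebellar white matter should stand out strongly. Grey matter contains cholesterol too, but you need only locate a broad, bright core, and some background signal will not move its centre.

The main physical question is whether cholesterol stays put. In dried tissue under vacuum at room temperature, it can migrate to the surface and form crystals. Because SIMS samples such a thin layer, a small migrating fraction can dominate the signal, exaggerating intensity and masking other lipids. That would matter for concentrations, depth profiles or fine boundaries. However, reaching the surface means travelling only micrometres, whereas the central white matter spans hundreds. The enriched surface should still overlie its source, and any substantial sideways spread would show up as disagreement with your myelin stain. That comparison also distinguishes the fibre-rich core from the nearby deep cerebellar nuclei.

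The beam does disturb the sample a little. Your dose amounts to one impact per hundred square nanometres, so the craters from large clusters can overlap. But these clusters remove a shallow layer with relatively little chemical damage, and cholesterol is plentiful enough to give a strong image in one pass. The proteins you will analyse are in neighbouring sections and never encounter the beam.

Those neighbours are not exact copies, and drying and registration add some positional error. With ordinary thin sections and registration marks, I would expect discrepancies of a few tens of micrometres. A 150 µm sample extends about 75 µm either side of its centre, so that could spoil a cut in a narrow branch within a folium. Cuts in the middle of the central mass, well inside a checked outline, have room to absorb it.

Yes, I am confident this will give you a sound basis for choosing the sampling sites at the scale you need. Go ahead with the imaging and cutting as planned.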